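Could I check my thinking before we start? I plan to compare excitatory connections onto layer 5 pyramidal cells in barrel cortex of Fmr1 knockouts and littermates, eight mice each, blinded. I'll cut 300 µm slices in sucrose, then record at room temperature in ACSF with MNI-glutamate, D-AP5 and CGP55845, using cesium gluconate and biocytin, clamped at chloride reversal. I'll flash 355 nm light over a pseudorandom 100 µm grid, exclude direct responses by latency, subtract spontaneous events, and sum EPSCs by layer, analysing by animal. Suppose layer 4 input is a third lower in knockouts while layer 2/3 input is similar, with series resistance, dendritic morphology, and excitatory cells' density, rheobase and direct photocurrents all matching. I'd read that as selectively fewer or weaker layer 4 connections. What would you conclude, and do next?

Between the flash and our recorded current lies a chain of events. Glutamate depolarises cells, some of them fire, and their synapses deliver charge to the layer 5 neuron. The summed response therefore depends on how many spikes we evoke, as well as on the number and strength of connections. If layer 4 wiring were entirely normal but each flash produced a third fewer spikes there, we could see exactly this map.

Several alternatives are already unlikely. Matching series resistance and dendritic morphology argue against poorer recording of distant inputs, and matching cell density argues against fewer available source neurons. Clamping at chloride reversal minimises inhibitory currents, while the latency criterion and spontaneous event subtraction handle the obvious contaminating signals. Similar layer 2/3 input argues against a general problem with light delivery or slice health, though it cannot exclude a change confined to layer 4.

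Do matching rheobase and direct photocurrents settle the spiking question? They help, but rheobase describes the threshold for a current step, and photocurrent describes the drive under voltage clamp. Neither tells us how many spikes follow a brief flash. Loss of FMRP can alter potassium channel function and repetitive firing without moving threshold. The flash also excites nearby interneurons, and GABA-A transmission remains available, although MNI-glutamate can partly suppress it. Clamping our recorded cell does nothing to remove inhibition of the presynaptic cells. Knockouts might well fire more rather than less, but we have not measured the direction.

For now, I would conclude that light-evoked input from layer 4 is reduced, with a real risk that recruitment explains some of it. I would add one control, using loose-patch recordings from excitatory cells in layers 4 and 2/3 of both genotypes to count spikes across the same grid, with identical solution and laser power. If total spikes and their spatial spread match, I would be fairly confident in fewer or weaker functional connections. Without that measurement, the synaptic interpretation remains uncertain.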